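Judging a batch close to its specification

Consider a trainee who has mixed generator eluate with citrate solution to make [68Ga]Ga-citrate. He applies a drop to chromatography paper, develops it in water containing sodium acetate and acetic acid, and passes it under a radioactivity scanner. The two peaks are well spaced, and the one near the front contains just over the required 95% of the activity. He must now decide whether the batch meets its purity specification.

Repeat the measurement on iTLC-SG, where acetate buffer separates free gallium (Rf about 0.1) from citrate (about 0.9). On paper, free gallium can form two peaks, near 0.2 and 0.95, and the second is counted as product. A failing batch can therefore pass despite well-spaced peaks.

Because reports disagree, verify locally that eluate alone leaves the product region clear. Then divide the scan around Rf 0.5 and take the product's percentage of all counts, after background and decay correction. Measure colloid as the percentage retained at the origin of another iTLC-SG strip, developed in acid-citrate-dextrose.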